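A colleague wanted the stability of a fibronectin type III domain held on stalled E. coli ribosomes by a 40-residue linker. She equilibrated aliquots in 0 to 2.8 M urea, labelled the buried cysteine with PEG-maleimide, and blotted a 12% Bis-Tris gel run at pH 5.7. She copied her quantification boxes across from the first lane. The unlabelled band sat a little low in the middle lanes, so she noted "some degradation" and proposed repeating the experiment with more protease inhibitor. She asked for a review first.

The diagnosis of degradation is premature. SDS does not necessarily erase a sample's history, and intact peptidyl-tRNA can migrate faster after exposure to intermediate urea concentrations. Protease inhibitor would not prevent that. The behaviour is known from a single protein system and its mechanism is unsettled, so she should test for it directly.

She should prepare the same series without label, split each sample after incubation, treat one half with RNase A, and run both halves. A shortened protein would still run low without its tRNA. If all the digested samples instead line up at the free-chain position, the dip depends on the tRNA and should be read as neither cleavage nor unfolding. Remaining differences would call for checks on digestion, proteolysis and gel distortion.

The copied boxes also need replacing, because they can miss part of a lowered band and distort the labelled fraction. She should centre them on the assigned bands in each lane and recalculate labelled/(labelled + unlabelled). Provided the species are resolved and the signal is linear, her existing blot may be perfectly usable.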